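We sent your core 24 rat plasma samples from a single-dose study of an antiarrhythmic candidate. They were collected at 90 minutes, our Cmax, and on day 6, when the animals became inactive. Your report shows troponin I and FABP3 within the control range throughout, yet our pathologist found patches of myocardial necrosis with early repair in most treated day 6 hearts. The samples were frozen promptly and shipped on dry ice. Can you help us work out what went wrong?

The likeliest explanation is that the two collections fell on either side of the biomarker peak. Release follows cell injury, which can lag Cmax by hours. In rats, FABP3 typically clears within a day and troponin I within one to three days of a brief insult. Necrosis with early repair on day 6 indicates damage that is already several days old, so normal plasma results are compatible with your pathologist's findings.

I would work through the possibilities in this order:

1. The sampling missed the release. Ask your pathologist to estimate the age of the lesions, and send us any spare toxicokinetic plasma from about 4 to 48 hours. That is the quickest test and needs no new animals, provided the anticoagulant suits our assays.

2. The release was too small to detect. Patchy necrosis developing over several days may produce only modest elevations, especially if the lesions are of mixed ages. If the control values were near our quantification limit, remaining plasma should be retested with a high-sensitivity troponin assay validated in rats.

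3. Something in the samples suppressed the signal. This is less likely with two separate markers, but we can review the run controls and check spike recovery and dilution linearity in treated plasma. Your freezing and shipping sound appropriate.

If there are no intermediate samples, repeat the dose in about six treated and six vehicle rats, collecting before dosing and at 4, 8, 24, 48 and 72 hours. Use tail vein or catheter samples, and confirm the assay volume with us first so that the bleeds can be staggered if necessary. Freeze single-use aliquots at minus 80 °C. Add a satellite group for histology at 24 to 48 hours, along with ECG and blood pressure if possible, since an antiarrhythmic could cause ischemic injury through arrhythmia or hypotension.

In the meantime, treat the histology as evidence of cardiotoxicity. These plasma results do not weigh against it.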